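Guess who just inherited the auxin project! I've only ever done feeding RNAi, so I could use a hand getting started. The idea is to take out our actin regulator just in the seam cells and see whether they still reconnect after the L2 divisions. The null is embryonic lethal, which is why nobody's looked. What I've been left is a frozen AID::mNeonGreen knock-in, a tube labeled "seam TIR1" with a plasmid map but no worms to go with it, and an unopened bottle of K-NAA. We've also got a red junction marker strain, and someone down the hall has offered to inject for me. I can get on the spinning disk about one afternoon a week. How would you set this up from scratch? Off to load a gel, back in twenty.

I'd have your neighbor make a single-copy TIR1 insertion, since arrays give patchy depletion, and allow two to three months to reach the final strain. Sequence the plasmid first. Check that it has insertion arms and a selection marker, that any red tag won't obscure your junctions, and which TIR1 it encodes: wild type works with K-NAA, while F79G needs 5-Ph-IAA. If it needs rebuilding, look for a ready-made seam TIR1 strain at the CGC.

Meanwhile, thaw the knock-in, confirm that it's healthy and green in the seam, and cross in the junction marker. Order a pan-somatic TIR1 strain too, as a positive control for degradation.

Make a 250 mM K-NAA stock in water, filter it, and add it to cooled NGM at 1 mM. Keep the plates cold and dark. Spend your first session with the finished strain checking that green disappears from the seam, typically within an hour or two, but stays in hyp7. Seam promoters can leak, and anterior daughters carry TIR1 into hyp7 when they fuse. If depletion is weak, try 4 mM. If TIR1 causes defects without auxin, switch to F79G.

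For the experiment, feed synchronized L1s at 20°C and move them to auxin at about 12 hours, once the seam has reconnected after the L1 division. Expect the L2 divisions and reconnection roughly 16 to 24 hours after feeding, but time this on an ordinary fluorescence scope first. Plating batches two hours apart the day before will then cover the window in one afternoon.

Score gaps per side in 20 to 30 animals per condition, alongside the same strain without auxin and the knock-in without TIR1 on auxin. Count seam cells so that failed division doesn't pass for failed reconnection, and include early L3s to distinguish a delay from a block. Start with stills, since immobilized larvae often stop developing.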